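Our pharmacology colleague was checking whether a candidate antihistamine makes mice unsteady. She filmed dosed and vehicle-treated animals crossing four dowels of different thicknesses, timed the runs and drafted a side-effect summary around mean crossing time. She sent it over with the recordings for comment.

An unsteady mouse can sometimes crawl as quickly as a healthy one walks, so timing could miss a side effect. Blind to treatment, first mark each run as walked (belly clear, paws on top), crawled (dragging or clasping) or failed (fall, jump or rescue). Compare each animal's walks divided by attempts between groups, then times and slips by style. Include every dowel, since only the intermediate ones or the thinnest may reveal trouble. This masking is known from one mutant line and labs disagree, so check whether her crawls take longer than walks on the same dowel.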